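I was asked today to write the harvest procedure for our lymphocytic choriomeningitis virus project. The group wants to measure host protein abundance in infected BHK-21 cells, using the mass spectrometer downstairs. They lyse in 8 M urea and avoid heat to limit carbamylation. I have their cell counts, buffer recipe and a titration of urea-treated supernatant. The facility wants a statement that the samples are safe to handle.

My instinct says nothing survives that much urea, but denaturing power is poor evidence. Hantavirus-infected cells can remain infectious in unheated 8 M urea or 1% SDS, even where mild NP-40 works. That knowledge is thin and concerns another virus family, so I cannot simply adopt NP-40 either. Nor does the supernatant titration settle anything, because we will be sending cells.

What I need most is a test on infected BHK-21 cells themselves. I will treat triplicates with the full buffer for the planned time, pairing our highest cell count with our lowest volume. After diluting and ultrafiltering twice at 100 kDa, I will put the retentates on fresh cells for at least nine days, passage them, and run immunostained plaque assays on the supernatants.

Could I get a false negative? Filtration might lose virus, so saline-treated infected cells must come through positive. Residual buffer might block growth, so a small virus spike in processed uninfected lysate must grow too.

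One positive treated replicate rules the buffer out. The statement waits for clean results and biosafety sign-off.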